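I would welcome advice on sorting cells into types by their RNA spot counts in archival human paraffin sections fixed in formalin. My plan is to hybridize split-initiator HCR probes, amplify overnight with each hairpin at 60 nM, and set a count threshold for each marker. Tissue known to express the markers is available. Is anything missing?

Add a test of hairpin concentration. With this material, amplifying overnight at 60 nM can create signal unrelated to your targets and lift negative cells over a threshold. Going down to 6 nM may trim that excess without sacrificing detection, so try it first. Run both concentrations overnight on adjacent sections of your positive tissue, each with and without probes, under matching quenching and microscope settings. Stained positives alone cannot tell you how many spots are false. If genuine spots are preserved and spurious ones diminish or stay few, set your thresholds using 6 nM.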